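A preparation keeps changing for as long as its ingredients can act on each other. I have met this twice in my reading.

Peptide particles that carry messenger RNA into cells can become less toxic over weeks in the fridge. Loose peptide is probably what hurts the cells, though whether it later joins the particles or coats the tube is untested.

The protein-trimming enzyme ACE2 sheds its purification tag while insect cells are still producing it, probably by its own activity. The result looks like poor expression. Protection has to be present during culture, since by harvest the tag is gone.

These share no chemistry that I can see, only the importance of elapsed time.

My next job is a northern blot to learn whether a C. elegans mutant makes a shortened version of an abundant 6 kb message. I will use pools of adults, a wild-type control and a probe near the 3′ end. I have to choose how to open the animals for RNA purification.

If I open them gradually, released contents get time to attack the very form I want to measure. A warm lysis would be my equivalent of ACE2's culture period, probably with nucleases doing the cutting. The long band would fade into a smear, and I could miss a real short product or credit the mutation with the damage.

So I won't use detergent and proteinase K, even for softening. That treatment degrades worm RNA without reducing the amount, and subsequent shearing and columns don't rescue it. Direct bead milling yields about as much, essentially intact. I'll start with 30 worms per tube, a steel bead and 350 µL of guanidine-based RLT with 1% beta-mercaptoethanol, milling immediately for 2 minutes twice at 20–30 Hz. After column purification, I'll check ribosomal peaks before combining enough preparations for a blot.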